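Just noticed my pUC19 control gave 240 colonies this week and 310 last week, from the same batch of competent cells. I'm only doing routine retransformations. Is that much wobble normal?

Yes, that's completely normal. Small differences in pipetting, thawing, heat shock and spreading can easily shift counts twofold between days, and yours differ by only about a quarter. Two counts that close don't suggest the cells are declining.

For routine retransformations you only need a few well-separated colonies, so carry on with this batch. Keep the aliquots at −80 °C, thaw them on ice and avoid refreezing them.

I'd only look into it if the control dropped about tenfold or kept falling over several runs. In that case, try a fresh pUC19 dilution before replacing the cells, because very dilute DNA can stick to the tube and mimic a loss of competence.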